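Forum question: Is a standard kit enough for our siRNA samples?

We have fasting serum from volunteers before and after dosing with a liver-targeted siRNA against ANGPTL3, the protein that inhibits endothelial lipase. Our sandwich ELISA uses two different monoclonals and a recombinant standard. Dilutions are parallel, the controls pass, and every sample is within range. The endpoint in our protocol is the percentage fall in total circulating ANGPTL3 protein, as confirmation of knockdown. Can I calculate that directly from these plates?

Best answer: Yes, you can. There is a known difficulty with these kits, but it arises when someone treats the result as the amount of ANGPTL3 able to inhibit endothelial lipase. That activity needs trimers, and serum seems to contain mainly full-length monomers, which a pair of different antibodies also detects. Answering that question takes a sandwich with the same clone on both sides, validated on size-fractionated serum.

Your endpoint is total protein. Monomers are products of the transcript you are silencing, just as trimers are, so they belong in your measurement. An assay that excluded them would miss much of what you set out to count.

For each volunteer, multiply the readings by their dilution factors and calculate percentage knockdown as 100 × (1 − follow-up concentration / baseline concentration). Run each person's samples on the same plate where possible. For a group summary, average the log ratios and transform the mean and its confidence limits back to percentages. Label the result as the reduction in total serum ANGPTL3. You need no additional assay.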